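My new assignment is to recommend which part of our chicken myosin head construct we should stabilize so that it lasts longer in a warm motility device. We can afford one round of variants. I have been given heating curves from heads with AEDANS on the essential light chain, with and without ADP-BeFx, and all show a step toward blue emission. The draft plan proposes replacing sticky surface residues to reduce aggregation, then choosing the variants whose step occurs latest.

A dye's colour reports its immediate surroundings, and a light chain still provides surroundings after it leaves the heavy chain. With AEDANS, the free chain can be bluer by several nanometres. If our step marks release, we could spend the budget reducing aggregation and score the variants with a signal that does not measure it.

I will therefore hold the order until I have compared unheated spectra of our labelled chain alone and on the head. There is too little precedent to borrow the sign of that difference. Should the two overlap, departure alone cannot be our signal. I will also ramp the lone chain to see whether it has a step of its own.

For scoring, I will use 365 nm excitation, normalize I450/I535 and obtain the midpoint T0.5 and width d from P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. If labels beside the interface and remote from it behave alike, I should not blame a single contact.

An equal mass of αB-crystallin will test the draft plan directly. If it postpones aggregation without postponing the step, stickiness is probably not what we are scoring. I will also sample during heating, chill the aliquots, spin for 20 minutes at 140,000 g and examine the supernatants by electrophoresis. Light chain left behind by pelleted heavy chain supports release, though entrapment can hide some.

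To choose a domain, I need calorimetry and the motor's tryptophan ratio, I320/I365, measured without crystallin because it fluoresces too. Denaturation is irreversible, so every run gets the same 1°C/min ramp. Without nucleotide, the dye can miss a transition roughly five degrees earlier, so it cannot be our only screen.

If these results converge on release, I will recommend stabilizing the regulatory domain and its hold on the light chain. I cannot tell which fails first, and the variants will still need lifetime testing in the device.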